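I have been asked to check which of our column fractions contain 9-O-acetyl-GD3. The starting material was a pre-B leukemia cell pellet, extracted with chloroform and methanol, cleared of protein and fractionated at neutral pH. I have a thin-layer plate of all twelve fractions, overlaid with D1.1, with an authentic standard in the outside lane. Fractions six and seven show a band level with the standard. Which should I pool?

These fractions are protein-free lipids, separated on a plate before they met the antibody. I would hesitate if this were cell staining or a lysate blot, because D1.1 also detects numerous proteins in pre-B leukemia, including a band near 100 kDa attributed to nucleolin. Here those proteins were removed at the start, so they cannot supply the signal. The neutral conditions should also have preserved the O-acetyl group. I can read a stained band that migrates with the standard as the ganglioside in the usual way. I will pool six and seven.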